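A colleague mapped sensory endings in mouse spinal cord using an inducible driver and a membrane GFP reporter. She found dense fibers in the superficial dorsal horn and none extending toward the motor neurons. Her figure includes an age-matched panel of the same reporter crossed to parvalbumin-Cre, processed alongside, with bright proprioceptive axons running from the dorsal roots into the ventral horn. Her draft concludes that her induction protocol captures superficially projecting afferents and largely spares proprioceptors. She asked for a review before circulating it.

The conclusion can stand. An empty ventral horn would be weak evidence if the reporter had never been seen to work in proprioceptors, since poor expression in one cell type can make a broad driver look reproducibly narrow. That circumstance calls for validating the reporter and repeating the induction with a different one.

Here, the parvalbumin-Cre panel shows that her reporter reveals exactly the axons she wants to exclude, under matching conditions. Further breeding would add little. She should circulate the draft, with the claim tied to the induction schedule she used.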